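A physiologist would naturally assume that cold, short days and generous food will soon make Syrian hamsters hibernate. In fact, that takes months. Hunger is a strong trigger, so a brief study of well-fed animals can miss the ability entirely.

Arabidopsis seedlings mildly short of the hormone auxin also mislead. Their roots look nearly normal on level plates, but stray and degenerate on upright plates moved from darkness to light, for unknown reasons. In each case, comfort hides something real.

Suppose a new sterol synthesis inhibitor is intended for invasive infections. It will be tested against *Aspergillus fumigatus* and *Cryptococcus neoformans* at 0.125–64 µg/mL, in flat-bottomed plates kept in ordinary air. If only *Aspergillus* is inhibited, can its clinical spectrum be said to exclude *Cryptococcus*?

This broad negative would come from one mild setting, and such settings can conceal vulnerabilities.

- Ample food and level plates match ordinary air.
- Hunger and the upright light schedule match tissue CO2.
- Missed hibernation and root defects match missed inhibition.

The spectrum could thus be drawn too narrowly.

In 5% CO2, *Cryptococcus* becomes more susceptible to triazoles and can succumb to a fatty acid synthesis inhibitor that fails in air, probably because its membranes change. For this compound, that is a suspicion to test. Run paired plates in air and 5% CO2 at 35°C for 72 hours, each with growth controls. Keep the species if potency in CO2 approaches that against *Aspergillus*.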